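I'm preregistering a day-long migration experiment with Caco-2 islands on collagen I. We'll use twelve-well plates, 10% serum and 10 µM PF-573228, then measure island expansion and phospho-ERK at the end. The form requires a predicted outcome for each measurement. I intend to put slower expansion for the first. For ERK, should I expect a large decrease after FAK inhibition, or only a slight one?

Both of your choices treat the untreated level as a ceiling, as though compensation could at most restore what was removed. Self-regulating systems have no such limit. A disturbance can weaken their restraints as well as their drive, leaving the output higher than before.

By allowing ERK only to fall when FAK is blocked, you could commit yourself to an analysis that misses the real response, or dismisses it as a failed treatment.

For your conditions I would actually predict an increase. That comes from how Caco-2 cells behave, and the mechanism remains unproven. Phospho-ERK can reach about one and a half times vehicle in an hour and about twice vehicle at a day, while FAK phosphorylation and migration go down. Other labs find it reduced or unaltered in different lines, so register this as an expectation to be checked.

Add a one-hour harvest, and give both harvests their own vehicle controls. Specify phospho/total ratios for ERK and FAK, with two-sided comparisons. Base the sample size on pilot scatter in the late ERK measurement, which tends to be the noisiest. Finally, state that successful inhibition means reduced FAK-pY397, and that no run will be excluded because phospho-ERK went up.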